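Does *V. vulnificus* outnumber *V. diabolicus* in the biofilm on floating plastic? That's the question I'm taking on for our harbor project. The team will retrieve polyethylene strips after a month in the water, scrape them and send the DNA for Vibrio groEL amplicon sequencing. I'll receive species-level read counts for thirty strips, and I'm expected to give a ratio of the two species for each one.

This is an awkward pair to compare by reads. In mixtures grown in the lab, *V. vulnificus* is overcounted, somewhat beyond twofold at a tenth of the cells, while *V. diabolicus* is undercounted severalfold. The errors compound in a ratio, so the rarer species could look like the winner. Cutting the *V. vulnificus* count in half would leave the other error untouched.

I don't know how far this carries over to harbor biofilm or our protocol. I'll ask for known communities of our main species, assembled from counted cells in even and uneven proportions, with replicates, to accompany the scrapings through extraction and PCR.

If they reveal a distortion that matters, an efficiency adjustment is worth attempting. I'd take each species' read share over its cell share in the even community, divide the strips' read shares by that, and normalize to one, varying the values for any uncalibrated species.

Only if that reconstructs the uneven communities will I offer cell ratios, explaining that their accuracy on field material is unconfirmed. Otherwise, I'll give read shares, warn that *V. vulnificus* may be overcounted, and declare no winner.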